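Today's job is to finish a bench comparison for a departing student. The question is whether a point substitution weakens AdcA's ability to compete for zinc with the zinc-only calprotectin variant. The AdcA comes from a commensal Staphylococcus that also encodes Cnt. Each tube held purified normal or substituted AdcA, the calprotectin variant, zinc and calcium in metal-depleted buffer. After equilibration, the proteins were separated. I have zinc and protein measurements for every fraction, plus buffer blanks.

Does the variant worry me? It would in growing cells, where the manganese and iron it leaves free seem to hamper metallophore uptake of zinc and exaggerate the need for AdcA. These tubes contain no cells, no metallophore and neither of those metals, so the variant is simply a zinc competitor. I will do the ordinary analysis: subtract blanks, calculate moles of zinc per mole of AdcA, and compare the two forms at matched concentrations. Reproducibly lower occupancy in the substituted protein will mean that it competes less well.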